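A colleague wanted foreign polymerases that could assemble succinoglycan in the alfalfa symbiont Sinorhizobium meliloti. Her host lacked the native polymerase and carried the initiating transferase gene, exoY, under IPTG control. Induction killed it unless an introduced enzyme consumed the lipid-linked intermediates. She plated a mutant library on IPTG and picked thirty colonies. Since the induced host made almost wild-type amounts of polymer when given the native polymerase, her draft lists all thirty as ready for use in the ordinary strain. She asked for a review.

Colonies appear in this selection when a variant relieves the blockage enough for survival at the precursor supply set by induced exoY. That can be a much easier task than surviving with native exoY. Her control seems to exclude this, but it shows only what an efficient polymerase produces. It does not show how much activity survival requires. Weak hits may cluster just above the threshold, and later steps may cap output and hide differences in supply. Neither explanation is established, and evidence on transfer rates is thin, so she should allow for most hits failing and measure the rate herself.

1. She should discard clones without succinoglycan and retransform the remaining alleles. This proves rescue under the selection conditions only.

2. She should measure polymer per cell mass, colony size and cell shape against both wild type and the selection host carrying the native polymerase. Poor yield suggests marginal function even when growth looks convincing.

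3. Most importantly, she should build a strain with exoY under native control and an inducible native polymerase gene elsewhere. Each variant then goes into the native polymerase locus, behind the original promoter and ribosome-binding site. Inducer must be present throughout, or construction may select suppressors.

4. She should plate serial dilutions with and without inducer, using the native and unmutated foreign polymerases as controls. For each, she should record colony size and divide the uninduced count by the induced count, correcting for dilution. Healthy colonies and a ratio near one indicate rescue. Every variant needs this test, since a few cannot speak for the others.

5. For those that pass, she should delete the inducible gene, whose leaky expression could be sustaining them, and confirm that they still make succinoglycan.

The revised draft should give rescue in each background separately. Until then, it should call the confirmed hits partially functional and say that the number usable in the ordinary strain is unknown.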